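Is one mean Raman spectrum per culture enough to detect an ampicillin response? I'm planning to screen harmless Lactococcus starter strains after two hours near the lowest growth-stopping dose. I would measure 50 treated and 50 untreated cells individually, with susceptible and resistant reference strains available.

Ampicillin is closely related to amoxicillin, which moves spectra in opposite directions within a susceptible laboratory E. coli strain while leaving some cells unchanged. Should Lactococcus share that behaviour, your mean would understate its response.

First plot your susceptible reference's control-subtracted cells and same-day controls on two principal components. If treated cells overflow both sides, try training a radial-kernel support vector machine on inhibited versus untreated cells, then calling cultures by majority vote. That isn't guaranteed to outperform averaging, so test both on held-out days, resistant strains included, and pick the more accurate.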